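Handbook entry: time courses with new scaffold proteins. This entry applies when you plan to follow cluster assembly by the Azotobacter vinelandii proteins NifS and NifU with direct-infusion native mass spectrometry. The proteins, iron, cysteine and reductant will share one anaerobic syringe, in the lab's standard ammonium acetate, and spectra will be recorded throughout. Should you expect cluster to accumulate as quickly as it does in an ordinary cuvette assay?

Do not count on the same speed. Ammonium acetate inhibits assembly by E. coli IscS and IscU. Whether it slows your Nif reaction is something to establish as follows.

1. Set up anaerobic cuvettes with your intended ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. The syringe buffer must support catalysis, and clean spectra alone do not show that it does.
2. Bring each to a measured pH of 8.0 and use identical protein and reagent concentrations, so that differences reflect the buffer system.
3. Record the rise in cluster absorbance at 456 nm for about 25 minutes. This captures the net effect of slower assembly and faster decay.
4. Treat the later MS curve as a trend to compare with these traces, since a species' share of the signal may differ from its share in solution.
5. Choose from the optical result. Use acetate when it matches Tris/NaCl, and formate when it clearly improves on acetate. When both lag equally, react in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8.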